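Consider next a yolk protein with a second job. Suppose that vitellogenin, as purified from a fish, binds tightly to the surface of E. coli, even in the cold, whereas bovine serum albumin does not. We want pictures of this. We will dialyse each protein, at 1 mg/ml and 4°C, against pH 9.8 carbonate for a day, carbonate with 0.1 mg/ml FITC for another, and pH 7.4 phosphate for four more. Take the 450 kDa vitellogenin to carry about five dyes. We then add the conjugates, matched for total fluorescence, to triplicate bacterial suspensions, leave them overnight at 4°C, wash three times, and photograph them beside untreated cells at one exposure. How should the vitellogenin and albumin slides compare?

I first wonder whether vitellogenin will still bind after labelling. Two days at pH 9.8 could loosen its structure, but stripping its serine phosphates or hydrolysing much of its lipid generally needs stronger alkali or warmth. FITC removes positive charges from lysines, yet five dyes on a 450 kDa protein modify only a few of its roughly several hundred. Carbonate and phosphate could draw off some bound calcium, and six days allow some proteolytic nicking, but nothing given suggests that either would abolish tight binding. I expect cold handling and the return to neutral pH to preserve most activity.

Could the dye give a signal on its own? Vitellogenin's lipid could carry unreacted dye, and albumin binds fluorescein too. However, four days of dialysis with buffer changes should remove most of it, and anionic fluorescein enters intact E. coli poorly. So few attached dyes are also unlikely to make either protein sticky. The cold incubation limits growth and degradation, while three washes should remove free protein and leave tightly bound protein. Matching the input fluorescence makes albumin a fair comparison.

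I therefore expect clearly green bacteria on the vitellogenin slides, perhaps with brighter outlines where the optics resolve them, and possibly some clumping. The albumin slides should be dark or nearly so, much like the untreated cells.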